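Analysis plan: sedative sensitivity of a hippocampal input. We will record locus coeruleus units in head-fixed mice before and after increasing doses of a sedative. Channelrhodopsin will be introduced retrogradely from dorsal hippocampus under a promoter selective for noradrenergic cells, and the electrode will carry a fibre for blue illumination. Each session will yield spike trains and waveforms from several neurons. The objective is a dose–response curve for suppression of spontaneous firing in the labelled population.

Units excited only by long illumination will enter the curve on equal terms with fast responders. Before dosing, each site will receive twenty 1 s pulses of about 20 mW at 15–20 s intervals. Inclusion requires a reliable increase over the second preceding each pulse, assessed by paired permutation at p < 0.01, and the same spike shape in light and darkness. These parameters will be piloted and then frozen. Short-pulse timing will be tabulated but will never exclude a unit.

We depart from the customary latency limit because these neurons charge slowly, and those with little opsin may need 100 ms or more of light. The limit would sacrifice something like a third to a half of responsive cells to guard against local synaptic excitation, whereas activated noradrenergic cells seem to inhibit those around them.

The supporting evidence is limited, comes from rats, and is not uniform across laboratories. Validation in our mice will comprise dopamine β-hydroxylase colabelling, opsin-free controls, and confirmation that some simultaneously recorded units remain unexcited. Nonselective expression would reinstate strict timing criteria.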